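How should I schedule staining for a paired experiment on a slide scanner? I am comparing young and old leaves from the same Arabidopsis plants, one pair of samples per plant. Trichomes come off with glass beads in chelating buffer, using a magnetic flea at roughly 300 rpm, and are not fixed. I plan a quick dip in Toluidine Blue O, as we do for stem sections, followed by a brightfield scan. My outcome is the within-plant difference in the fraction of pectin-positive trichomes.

A quick dip is the standard choice for sections, but it would leave most of your trichomes transparent or faint. Whole trichomes released by vortexing turn pink-purple within 5 minutes, while gently stirred ones need about an hour. The likely, though unproven, reason is that vortexing injures cells and lets dye in. Pairing will not cancel the error, because young and old trichomes might differ in how easily they are damaged, and a scanner cannot record dye that has not arrived.

Here is what I would do.

1. Use the same agitation method, speed and duration for every sample, then rinse the trichomes.
2. In a closed tube, mix 20 µL of suspension with 20 µL of 0.02% (w/v) aqueous dye, giving 0.01%.
3. Allow 60 minutes at room temperature in the dark. This is the change that matters most.
4. Before the main run, try both leaf ages at 5, 30, 60 and 120 minutes, since support for the hour is only qualitative. Use one time at which the stained fraction has flattened out for both. Add a vortexed sample as a positive control for the dye.
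5. Stagger the tubes so that every sample has had that time when scanned, and mount in aqueous liquid.
6. Classify whole trichomes as pink-purple, blue-green, mixed or faint/unstained. Speckled pink-purple counts as acidic pectin too. Ignore attached clumps, which are probably leaf debris.
7. Divide each count by all trichomes examined, then take the difference within each plant. Do not drop clear cells or score only broken ends, or you may end up comparing damage.

If many remain pale, extend the incubation before suspecting that the chelator removed pectin. Sucrose gradient purification reduces debris but will not speed staining. For a second opinion, use Ruthenium Red, whose staining shows no visible dependence on how the trichomes were released.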